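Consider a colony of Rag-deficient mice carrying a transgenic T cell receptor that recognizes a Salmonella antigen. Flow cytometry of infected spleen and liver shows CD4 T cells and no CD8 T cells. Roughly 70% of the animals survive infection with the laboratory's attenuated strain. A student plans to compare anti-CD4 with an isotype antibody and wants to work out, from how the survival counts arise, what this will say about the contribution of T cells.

Start with the counts. Each mouse either reaches the final day or meets a humane endpoint. For n independent animals, the surviving fraction S therefore has an estimated variance of S(1−S)/n.

Next, list the possible immune states. An ordinary mouse can keep both subsets, lose CD4 cells, lose CD8 cells or lose both. Call the corresponding survival fractions S0, S4, S8 and SB, and define the interaction as I = SB − S4 − S8 + S0. Rearranging gives:

SB − S0 = (S4 − S0) + (S8 − S0) + I.

When subsets restrain each other or cause injury, a positive I can cancel two negative terms. Combined depletion then looks harmless although each single depletion is harmful. This reversal is known from one immunodeficient model and absent from several others, so anyone whose mice have both subsets should check by running all four groups.

Now apply this to the colony. There are no CD8 T cells to remove, so in expectation S8 = S0 and SB = S4. Substitution gives I = 0 and SB − S0 = S4 − S0. The four states collapse into two, and the student's comparison captures the whole T cell effect.

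The usual procedure follows.

1. Choose the smallest survival change worth detecting, and size two groups for 80% power at 0.05. One comparison needs no correction.
2. Randomize the mice and run both groups together. Maintain depletion through recovery, and verify it in the spleens and livers of reserved animals.
3. Compare the survival curves with a log-rank test.
4. Estimate D = S4 − S0. Independent variances add, so SE = √[S4(1−S4)/n4 + S0(1−S0)/n0], and the approximate 95% interval is D ± 1.96 SE.
5. Record daily weights and final bacterial burdens, remembering that the latter describe survivors only. Dismiss T cells only if the intervals exclude important changes in survival, recovery and clearance.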